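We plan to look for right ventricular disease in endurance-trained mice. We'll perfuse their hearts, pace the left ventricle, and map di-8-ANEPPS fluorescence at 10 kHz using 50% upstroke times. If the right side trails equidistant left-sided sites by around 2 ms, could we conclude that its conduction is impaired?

You would be comparing regions where the light may come from different numbers of layers. An unresolved extra layer lends its properties to the one you're studying. Tension probes, for example, read high at a cell's rim, probably because upper and lower membranes are imaged together there.

Behind your thin right wall lies the septum, the probable source of a slow second phase often seen with this pacing. It moves the 50% crossing about 2 ms later, so healthy tissue could give your result.

Check whether the late sites have two-phase upstrokes, then recompute all times from the derivative peak on the initial rise. Expect about half the error to persist. If those sites have two phases, report both timings, and withhold any conduction claim until unipolar electrograms confirm the lag.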